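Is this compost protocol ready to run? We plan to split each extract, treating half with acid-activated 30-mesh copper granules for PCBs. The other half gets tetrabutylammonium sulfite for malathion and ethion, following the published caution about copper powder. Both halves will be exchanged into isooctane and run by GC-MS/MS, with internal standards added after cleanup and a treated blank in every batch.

**Best answer:** Most people would ask about contamination from the reagents, but your treated blanks will reveal that.

I would question the split, which rests on the behaviour of a different grade of material. Expectations formed on one class tend to make another seem more similar than it is. In avian reovirus sequencing, a culture-adapted control promises far more viral reads than field isolates deliver, possibly because it grows to a higher titer.

Powder is your unrepresentative control. It probably overstates the damage, so you may be doubling your work for nothing.

The powder warning shouldn't be extended to coarse, well-rinsed granules. In solvent they leave over 80% of both pesticides after a night in the fridge, and overall they are no harsher than sulfite. Compost needs its own check. Rinse the activated granules three times each with water, methanol and dichloromethane, then treat triplicate spiked extracts overnight in the cold. If recovery, after subtracting native residues, is around 80% or better and the sulfur peak disappears, drop the split.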